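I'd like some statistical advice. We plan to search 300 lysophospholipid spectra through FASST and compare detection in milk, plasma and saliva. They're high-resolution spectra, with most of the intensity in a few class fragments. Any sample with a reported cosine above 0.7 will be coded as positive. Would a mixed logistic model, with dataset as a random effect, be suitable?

That model takes its outcome on trust, and yours would come from a shortcut comparison that omits part of each observation. Such shortcuts can accept far too many matches, probably because the omitted part holds the disagreement. The error is systematic, so more data won't average it away.

Here, simplified spectra containing your class fragments could turn many negative samples into positives. If milk is richer in interfering lipids, you could get a narrow confidence interval around a spurious milk effect. With spectra like yours, hit counts can be an order of magnitude too high, and losses may vary too much between queries for a single adjustment.

The model is reasonable once you rebuild its input. Regard FASST's output as provisional, and rescore all of it against the raw spectra before coding any sample. Resolve each spectrum identifier, setting aside hits whose scans are unavailable. Compute the cosine over unfiltered peak lists, with one-to-one matching within 0.02 Da, and initially require a score above 0.7 and three matched ions. Log how many hits survive per query. Then code positives from those survivors and fit your model, checking whether any fluid effect tracks instrument type.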